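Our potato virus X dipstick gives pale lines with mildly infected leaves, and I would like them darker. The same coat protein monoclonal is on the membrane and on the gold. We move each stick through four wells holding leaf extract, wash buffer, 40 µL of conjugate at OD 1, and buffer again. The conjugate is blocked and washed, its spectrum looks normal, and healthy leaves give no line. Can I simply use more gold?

In most sandwich strips, the conjugate reaches the antigen before the test line does. If both use the same monoclonal, excess detector can apparently cover the epitopes needed for capture, even on a virus with many copies. Such strips need antibody loading and conjugate OD titrated together, downward as well as upward.

Your sticks take up the extract and a wash before they touch gold. The virus is already captured when the detector arrives, so the detector cannot prevent its capture. Using more gold is the sensible next move, and an ordinary concentration series will tell you how much.

1. Prepare single pools of healthy, weakly positive and clearly positive leaf extract, so that every condition sees the same material.
2. Bring your existing conjugate to OD 1, 2, 4, 6 and 8. Check the spectrum after concentrating it, since aggregates can lodge in the membrane and stain it.
3. Run each pool and a buffer blank at every OD, at least in duplicate. Keep the 40 µL volume, the well order and the timing constant.
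4. After the final rinse, measure the test line and the neighboring membrane at a fixed reading time. Expect the line to darken and then level off as the captured virus becomes fully labeled, while background may keep rising.
5. Take the lowest OD that gives nearly the best weak-positive contrast and leaves healthy extract negative. If contrast is still improving at OD 8, go higher.
6. If the line stays pale, try more capture antibody or a different running buffer.
7. Run replicated serial dilutions of infected sap in healthy sap with the old and new doses to compare detection limits.

Responses to conjugate dose vary between labs, so let that last comparison confirm the gain. Keep the well order in your written protocol, because this advice depends on it.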